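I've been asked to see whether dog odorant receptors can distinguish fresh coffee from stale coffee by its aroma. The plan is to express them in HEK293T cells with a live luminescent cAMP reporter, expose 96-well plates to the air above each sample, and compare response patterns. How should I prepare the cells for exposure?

My instinct is to leave them barely covered so the aroma gets in. But that backfires for OR9Q2 and consensus OR5A2 in GloSensor vapor assays, where using 20 µL instead of 50 sacrifices roughly two thirds of the peak. I don't know the penalty for dog receptors, but avoiding it costs almost nothing, and nothing here requires shallow wells. Unequal filling could also create a false difference between the coffees. I'll put 50 µL in every fresh-coffee, stale-coffee and clean-air well, and keep it there throughout the read.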